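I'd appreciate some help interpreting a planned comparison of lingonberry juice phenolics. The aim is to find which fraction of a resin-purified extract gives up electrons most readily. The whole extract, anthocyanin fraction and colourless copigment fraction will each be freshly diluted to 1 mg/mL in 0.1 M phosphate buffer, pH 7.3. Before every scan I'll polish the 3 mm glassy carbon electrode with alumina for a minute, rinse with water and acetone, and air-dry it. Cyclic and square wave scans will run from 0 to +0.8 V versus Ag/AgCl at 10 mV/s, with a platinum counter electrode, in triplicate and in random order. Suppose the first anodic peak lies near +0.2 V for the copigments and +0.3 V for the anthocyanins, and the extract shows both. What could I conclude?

A lower anodic peak potential under matched conditions generally means easier oxidation, so I'm asking whether anything else could create this 100 mV gap.

Could the buffer supply a peak? Phosphate already contains fully oxidised phosphorus and is not oxidised on glassy carbon between 0 and +0.8 V. It supports a smooth charging background, which is small at 10 mV/s beside the signal from roughly millimolar phenolics. It is also identical in every sample, so it cannot explain fraction-specific peaks.

I also wonder about pH, because phenolic peaks move roughly 60 mV per unit. Residual acid in the anthocyanin fraction would have to lower the pH by well over one unit, which is implausible at 1 mg/mL in 0.1 M buffer. Anthocyanins do change form at pH 7.3, so their result describes those forms rather than the red cation in acidic juice.

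Oxidised phenolics can foul carbon too, but polishing before every scan and randomising the order prevent systematic carryover, and the first peak is least affected.

I would conclude that the copigment fraction contains the most readily oxidised constituents at pH 7.3, with a first peak about 100 mV below that of the anthocyanins. That is compatible with catechol-bearing compounds such as caffeic acid derivatives, flavanols or quercetin glycosides, although it does not identify them. The extract's two peaks fit its containing both fractions. This answers your question about ease of electron donation, while total antioxidant capacity would be a separate measurement.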